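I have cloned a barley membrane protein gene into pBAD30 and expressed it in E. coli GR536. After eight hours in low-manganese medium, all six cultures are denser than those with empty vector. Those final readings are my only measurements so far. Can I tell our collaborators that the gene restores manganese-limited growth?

Comparing against empty vector alone assumes that it is harmless, but intact pBAD30 promotes lysis by GR536's ϕ80 prophage, and even an irrelevant insert can lessen this. Rerun with plasmid-free and inactive-insert cultures, in low and ample manganese. Read OD600 every six minutes, inspect linear plots for dips below about 0.25, and spot supernatants from that period on a phage-sensitive lawn. If only empty vector struggles, your rescue is probably false. Claim complementation only if your gene beats, specifically in low manganese, an inactive control that grows like the plasmid-free host.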